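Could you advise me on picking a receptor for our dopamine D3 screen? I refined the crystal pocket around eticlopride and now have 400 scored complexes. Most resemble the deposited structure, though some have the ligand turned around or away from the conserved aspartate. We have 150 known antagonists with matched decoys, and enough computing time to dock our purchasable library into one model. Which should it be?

Let your antagonists decide. Screening uses the emptied pocket, so a flipped pose or missing salt bridge can leave the best model, while a near-native one can lose to the crystal.

Keep about 25 complexes by combined docking and protein-quality score, without filtering on pose. Encode their residue contacts as interaction fingerprints and cluster by Jaccard distance, starting at a cutoff of 0.6. Take every cluster's top scorer, singletons included. Dock antagonists and decoys into these and the crystal, choose whichever recovers actives earliest, and confirm on antagonists you held back.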